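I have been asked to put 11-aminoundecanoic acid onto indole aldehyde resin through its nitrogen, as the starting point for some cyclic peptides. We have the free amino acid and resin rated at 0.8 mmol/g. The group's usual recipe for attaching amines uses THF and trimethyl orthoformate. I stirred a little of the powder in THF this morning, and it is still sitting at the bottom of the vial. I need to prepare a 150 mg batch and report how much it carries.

Undissolved powder will not reach the sites inside the beads. I could make a soluble ester, but reductive amination works on the free amino acid in 3:2 acetic acid/methanol. Protonation does not prevent it when the amino acid is in large excess.

My instinct is to keep the orthoformate, since it suits acid, but that could cost about two thirds of my loading. I will remove water with plenty of 3 Å molecular sieves instead. The evidence for that gap is thin and its cause unsettled, so I can check with a small portion run each way.

1. I will fully dissolve 2.4 mmol of amino acid (20 equivalents) in 7.5 mL of glacial acetic acid, then add it to the resin and 5 g of sieve pellets in 5 mL of anhydrous methanol.
2. I will shake this horizontally in a 50 mL polypropylene tube for 18 hours at 37 °C.
3. Before reducing, I must decant the resin off the pellets, reusing the supernatant to rinse out stragglers.
4. I will add NaBH3CN (30 equivalents) in 2.5 mL of anhydrous methanol and stir for 18 hours at room temperature. Hydrogen and possible HCN mean a vented tube, a fume hood and cyanide waste disposal.
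5. I will wash away all sieve dust with methanol and dry to constant weight.
6. After swelling in DMF, the resin gets Fmoc-OSu (3 equivalents) and DIPEA (9 equivalents) for 2 hours, then DMF, methanol and generous dichloromethane washes.
7. It then gets trityl chloride (2 equivalents) and DIPEA (10 equivalents) in dichloromethane for 18 hours, followed by washing and drying. Before cyclization, an hour in acetic acid/methanol/triisopropylsilane (80:15:5) will free the carboxyl.

For my report, I will treat a weighed sample with piperidine and read the absorbance, A, at 301 nm in a 1 cm cell. My loading in mmol/g is A × volume (mL) × dilution factor / (7.8 × mg of resin).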